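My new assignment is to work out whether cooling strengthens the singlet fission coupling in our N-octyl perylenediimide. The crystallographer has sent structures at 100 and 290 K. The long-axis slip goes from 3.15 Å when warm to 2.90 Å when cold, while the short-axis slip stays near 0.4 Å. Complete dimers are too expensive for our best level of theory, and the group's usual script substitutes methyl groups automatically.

What must my smaller model preserve? Methyl should get the excitation energies right, but I am after an interaction between molecules. With this much lengthwise slip and so little sideways slip, the start of each octyl chain may rest over the next molecule's π system. The script would delete the contacting hydrogens. That can change a coupling by as much as a factor of two, easily enough to swamp a temperature effect.

I cannot count on cancellation, because the contact may strengthen one packing's coupling and weaken the other's. Nor would a matching hydrogen-capped result reassure me, as it would be missing the same atoms.

So I will inspect both structures whole and trim by hand, keeping ethyl or more, as far as the contacts extend. Each model gets its own crystal's chain orientation, slips and spacing.

Ethyl has rarely been checked against longer chains. I will therefore compute capped and full-octyl couplings for both temperatures at one cheaper level, adding carbons back if they disagree. Only then will I submit the expensive jobs. Unless the change on cooling clearly exceeds the residual trimming error, I will say that we cannot resolve it.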